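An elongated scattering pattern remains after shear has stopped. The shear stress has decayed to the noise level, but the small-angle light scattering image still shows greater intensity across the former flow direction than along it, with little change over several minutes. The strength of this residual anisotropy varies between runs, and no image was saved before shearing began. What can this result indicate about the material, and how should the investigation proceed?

The pattern may indicate long-lived, micrometre-scale structures aligned along the former flow direction, since objects scatter most widely across their long axis. Aggregate strings or domains trapped in a gel can persist without measurable stress. Without a baseline, however, an optical artefact remains possible, especially if the pattern is a narrow streak.

The most useful checks, in order, are these:

- Record a dark frame, the solvent-filled cell and a rested, unsheared sample at identical settings. Repeat the blank at several rotations of each plate, since one blank tests only one patch of glass. Anisotropy in any blank implicates dust, scratches, wiping marks or stray light, calling for cleaning or realignment. Anisotropy appearing only with the sample suggests loading alignment.
- After shear, examine several positions. Real alignment should follow the local flow direction, whereas bubbles and isolated defects give local streaks.
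- Look through the gap with a microscope, if possible, to distinguish bulk structure from material smeared on the windows.
- Repeat with fresh loadings at fixed rest time, temperature, shear rate, total strain and final plate angles, since differing histories or patches of glass could explain the variability. Then vary the rate alone.
- Follow the background-subtracted intensity ratio across and along the flow for an hour or more, preventing evaporation. Mask any confirmed artefact streaks identically in every frame, since subtracting one blank is unreliable if they vary with plate angle. Steady decay suggests slow relaxation, while a plateau suggests arrest.

If the anisotropy survives these checks, run a small-amplitude frequency sweep. A low-frequency elastic plateau would support alignment trapped in a network, while a liquid response would favour large objects that lose their orientation slowly.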